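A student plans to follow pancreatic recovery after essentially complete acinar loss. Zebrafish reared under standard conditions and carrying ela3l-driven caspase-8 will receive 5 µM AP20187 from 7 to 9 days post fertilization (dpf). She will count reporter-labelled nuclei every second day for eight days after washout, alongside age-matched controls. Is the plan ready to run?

Fluorescent debris can pass for surviving cells, but counting nuclei deals with that. A subtler issue is the assumption that one procedure reaches cells of every age. When it skips a cohort, those cells get misread: small tracer injections in developing mouse brain miss the earliest-born cortical neurons, which are then assigned to another class by default.

For a cohort to escape this ablation, the tissue probably must still be producing immature cells that turn on the caspase after washout. At 5–7 dpf it is proliferating rapidly despite bright ela3l expression, and about 6% remains to regrow early.

This student starts at 7 dpf, when proliferation has dropped, so her plan can run as written. She should expect virtually no acinar cells after clearance, a stall of about four days, and then recovery, apparently from ela3l-negative progenitors.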